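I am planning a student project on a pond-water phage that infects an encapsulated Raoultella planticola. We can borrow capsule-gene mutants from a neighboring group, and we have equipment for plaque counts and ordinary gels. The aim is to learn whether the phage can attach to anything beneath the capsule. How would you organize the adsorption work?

Most people would pick one rough mutant, measure adsorption at ten minutes and credit any binding to a second receptor. That answer can depend on which mutant they picked. In Klebsiella pneumoniae K7, ΔwcaJ is rough and resists plaque formation by GH-K3, yet it carries large polysaccharide and takes up most of the phage in an hour. Another rough mutant takes up hardly any. Even in Klebsiella, labs disagree, so use this plan as a starting point for checking Raoultella.

Borrow at least two mutants lacking different capsule genes. At your host's growth temperature, mix 2 × 10⁹ CFU/ml with one phage per hundred cells. Count unbound phage after 10 and 60 minutes against a tube without bacteria, and sample the parent before new phage are released.

Extract polysaccharide from any binder, remove protein, nucleic acid and LPS, and compare its sizes with the parent's on an alcian blue gel. If big material persists, try a capsule-specific depolymerase first, watching for loss of both band and binding. Have the student pursue another receptor when binding survives chemically confirmed capsule loss.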